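After conditional deletion of DNA ligase III (LIG3) in chicken cells, extract ligation activity collapses by days 2 to 3, while the western band is only beginning to fade. Reading a persistent band as proof of active enzyme is therefore unsafe. Waiting for it to disappear can also cost you the experiment, because apoptosis begins around day 4.

Time depletion by activity instead. Plasmid end joining in whole-cell extracts is a workable readout that mainly reports LIG3 under the conditions below. It does not measure cellular repair capacity, since cells with inactive extracts still repair breaks using other ligases.

1. Induce deletion with 4-hydroxytamoxifen, keep an untreated control, and track apoptosis.
2. Freeze-thaw at least 30 million cells three times in three packed-cell volumes of hypotonic buffer. Adjust to 500 mM KCl for 30 minutes at 4°C.
3. Spin at 14,000 rpm for 40 minutes, dialyze the supernatant overnight into buffer containing 400 mM KCl and 10% glycerol, and clear it.
4. Incubate 0.5–2 µg extract with 50 ng linearized plasmid for one hour at 25°C in 20 µl of 20 mM HEPES-KOH pH 7.5, 10 mM MgCl2, 80 mM KCl, 1 mM ATP and 1 mM DTT.
5. Stop with SDS, EDTA and protease for 30 minutes at 37°C, run on 0.7% agarose, and stain for DNA.
6. Verify that 5 µg depleted extract stays inactive and that 5 ng purified LIG3β restores joining.

Why the band outlasts activity is unknown, and an inactive extract does not prove complete loss inside cells. Whatever the cause, confirm repair conclusions in LIG3-null cells kept alive by another mitochondrially targeted ligase, bearing in mind that the rescuing ligase may affect repair.

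Results differ between labs, so check your own cells by blotting and assaying the same extracts on days 0, 2 and 3, alongside diluted day 0 extract and a ligase add-back. Restorable activity loss that outpaces the band supports timing by activity, a parallel decline means the blot is adequate, and persistent activity calls for checking excision and assay specificity.

The mismatch is established in related DT40 lines with antibody 1F3, one extraction method and SalI-cut pSP65 as substrate. In cells rescued by mitochondrial human LIG1, blot and activity largely agree by day 5. Mammalian cells, other antibodies and other depletion methods are untested, so assume neither agreement nor mismatch there.

By default, time LIG3 depletion in these chicken cells by extract activity and measure repair on days 3 to 3.5, without waiting for the band to disappear.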